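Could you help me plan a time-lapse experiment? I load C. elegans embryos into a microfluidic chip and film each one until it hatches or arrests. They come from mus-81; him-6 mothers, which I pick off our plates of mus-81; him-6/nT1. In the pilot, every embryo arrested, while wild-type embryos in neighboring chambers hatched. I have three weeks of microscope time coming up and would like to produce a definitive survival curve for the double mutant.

A curve made now would blame all those deaths on the genotype, although descent from nT1 carriers can lower apparent viability even in animals without the balancer. Filming more embryos cannot expose this.

First build mus-81/hT2; him-6 with GFP-marked hT2. Pick non-green daughters of green mothers and film their embryos alongside your present ones. Expect roughly one in five or six to hatch. The effect is unexplained and thinly tested, so check it by propagating unbalanced, genotyped homozygotes and trying another allele. Publish both curves, labeled by parental balancer, and favor the one those checks support.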